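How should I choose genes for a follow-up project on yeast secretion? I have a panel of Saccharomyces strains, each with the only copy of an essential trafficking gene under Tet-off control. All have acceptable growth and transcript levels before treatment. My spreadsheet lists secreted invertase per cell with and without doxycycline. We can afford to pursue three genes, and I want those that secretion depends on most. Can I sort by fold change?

Sorting that way could put your most important gene last. A strain whose promoter swap has already crippled secretion has little left to lose on doxycycline, and it can still pass growth and transcript checks.

Rerun the assay with the wild-type parent alongside, with and without drug, at doses that lower the transcripts while largely sparing growth. Let W be the parent's secretion, U a strain's untreated value and R its repressed value. If doxycycline affects the parent, divide R by the parent's treated-to-untreated ratio. Now rank by R/W, lowest first. Since R/W = (U/W) × (R/U), your present ranking is dependable only if U/W is similar across strains.

Before committing, give each leading strain an integrated copy of its gene with its own promoter and terminator, and assay it alongside the others. Rescue of a low U/W lets you credit that deficit to the gene. Without rescue, suspect the constructs or another mutation. Confirm your picks in independent transformants, and remember that partial repression may fall short of a null.

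How often these baseline defects occur is uncertain, but U/W will show which of your strains have one.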